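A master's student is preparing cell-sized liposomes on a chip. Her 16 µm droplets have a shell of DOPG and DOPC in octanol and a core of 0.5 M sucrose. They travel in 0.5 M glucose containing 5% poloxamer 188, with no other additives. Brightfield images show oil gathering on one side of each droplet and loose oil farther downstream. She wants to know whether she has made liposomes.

**Does the loose oil answer her question?**

No, it is left behind by both successful separation and bursting. When glycerol is absent, 5% poloxamer can destroy liposomes as the oil withdraws. For reasons still unknown, this ruins nearly every vesicle in some laboratories and causes little trouble in others.

**How should she find out, and what should she do with the answer?**

She should prepare a small sample with a soluble dye inside and a fluorescent lipid in the membrane. Many filled rings justify keeping her recipe. Scarce rings in a glowing field indicate rupture, and her priority then is to try 0.1% w/v poloxamer outside, with 0.02% inside.

**What if the dye then stays in but the oil stays on?**

Separation has stalled. With salt-free solutions, she can try a channel about 13 µm high, a mean speed near 1 mm/s and 30 seconds of transit. She can also increase lipid or charge, starting from 25 mg/mL at 2:1 DOPG:DOPC. Remaining caps may detach after a minute at 2,000 × g. This guidance reflects one apparatus, so she must inspect her own product again.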